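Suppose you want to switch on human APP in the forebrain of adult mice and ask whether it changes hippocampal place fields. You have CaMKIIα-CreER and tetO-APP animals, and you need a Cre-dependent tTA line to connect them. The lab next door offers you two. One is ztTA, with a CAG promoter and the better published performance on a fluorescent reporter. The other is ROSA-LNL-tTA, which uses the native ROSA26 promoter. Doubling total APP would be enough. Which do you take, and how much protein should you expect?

Most of you picked ztTA, but you should take ROSA-LNL-tTA. With a neuronal CreER and tetO-APP, expect it to give two to three times endogenous APP. With ztTA, plan on no added protein until a blot shows otherwise.

Why doesn't the promoter settle it? Cre has to remove the stop cassette, the neuron has to make tTA, and tTA has to activate this particular responder. Failure at any step leaves you with nothing, and a bright reporter in another cross cannot vouch for all three.

So before filling a rack, induce about four triple heterozygotes at eight weeks and harvest two weeks later. Include untreated triples and nontransgenic, responder-only and converter-plus-responder controls. Probe with human-specific 6E10 beside a positive lysate to see whether there is any transgene. Then probe with Y188 and divide each APP/GAPDH ratio by the nontransgenic mean. A value of one means you added nothing.

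The evidence against ztTA comes from one laboratory, and the cause is unknown, so let your own pilot have the last word.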